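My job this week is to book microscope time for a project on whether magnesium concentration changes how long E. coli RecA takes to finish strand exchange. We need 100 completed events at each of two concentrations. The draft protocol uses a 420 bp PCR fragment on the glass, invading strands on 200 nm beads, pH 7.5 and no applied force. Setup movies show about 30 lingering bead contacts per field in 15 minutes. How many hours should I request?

Short, fully duplex targets almost never turn encounters into exchange products in this assay at pH 7.5. Any booking based on our draft could leave me with almost nothing to time. Complementary single-stranded ends should bring stable tethering to roughly 10–20%, so the DNA comes first.

1. I will design a 420-nucleotide strand with a 5′ anchor, fully complementary to the invader. A central 340-nucleotide outgoing strand will leave 40 exposed at either end.
2. I will run three separate PCRs, using nested primers for the outgoing strand. Each unwanted strand gets a 5′-phosphorylated primer and is removed with lambda exonuclease.
3. I will gel-purify the strands, anneal the target, and gel-purify the hybrid. Otherwise, leftover anchor strands could imitate exchange.
4. With beads on the invader's 5′ end, I will assemble filaments in 2 µM RecA and 2 mM ATP with regeneration at pH 7.5.
5. My efficiency will be wash-resistant tethers divided by contacts over 200 ms. I will time only those that end up moving like a full-duplex standard.
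6. I will check that no-RecA, heterologous and ADP controls stay at a few percent. Separately, I will put beads on the outgoing strand and look for release above controls to confirm displacement.

The number of fields is desired products / (encounters per field × efficiency × product fraction). With starting values, 100 / (30 × 0.15 × 0.65) rounds up to 35 fields per concentration. I will request about 18 recording hours, plus time for washes and controls.

If the group insists on blunt ends, we need pH 6.5 and about triple the encounters. That could matter if they care about initiation inside intact duplex, since tails may let exchange begin by annealing. My planning values come from one laboratory, so I will pilot both magnesium concentrations and recalculate before confirming the booking.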